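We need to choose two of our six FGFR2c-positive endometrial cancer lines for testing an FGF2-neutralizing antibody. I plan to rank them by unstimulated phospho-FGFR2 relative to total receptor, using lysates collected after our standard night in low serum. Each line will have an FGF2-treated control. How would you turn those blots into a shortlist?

Add lysates from cells left in 10% serum before ranking anything. Otherwise you could discard your best candidate. In one line of this type, overnight starvation sharply cuts both FGF2 and basal receptor phosphorylation, although the FGF2-treated control stays strong. Other labs see FGF loops persist in other cancers, so results are mixed and all six lines need checking.

Run full serum beside 16 hours in 0.5%. In each medium, give 30 minutes with or without 10 ng/mL FGF2, combined with vehicle or 300 nM infigratinib, always with 5 µg/mL heparin sulphate. Stain for FGF2 in wells that receive no ligand.

Calculate basal activity as the unstimulated phospho-to-total ratio with vehicle minus that with infigratinib. If starvation reduces it in any line, rank the panel on the full-serum values.

A high score does not reveal what activates the receptor, which matters for your antibody. Compare verified FGF2 knockdown with a non-targeting control in the leading lines, in 10% serum. Give priority to those whose signal falls and returns with added FGF2.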